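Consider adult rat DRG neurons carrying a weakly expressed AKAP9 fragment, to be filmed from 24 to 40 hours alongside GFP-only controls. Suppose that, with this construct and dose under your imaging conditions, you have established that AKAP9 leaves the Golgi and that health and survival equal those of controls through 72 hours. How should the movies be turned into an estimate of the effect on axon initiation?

A neuron visibly initiates if it survives and then grows, so the observed fraction is roughly s × p, where s is survival and p is initiation among survivors. The fragment-to-control ratio is therefore the survival ratio multiplied by the initiation ratio.

Ordinarily the fragment lowers long-term survival in these neurons, for reasons still unsettled, and this spoils long movies. Your cells stay as healthy as controls well beyond filming, so the survival ratio is one and the comparison reflects initiation. Keep the fragment, note any deaths, and compare initiation among living, initially axonless neurons as usual.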